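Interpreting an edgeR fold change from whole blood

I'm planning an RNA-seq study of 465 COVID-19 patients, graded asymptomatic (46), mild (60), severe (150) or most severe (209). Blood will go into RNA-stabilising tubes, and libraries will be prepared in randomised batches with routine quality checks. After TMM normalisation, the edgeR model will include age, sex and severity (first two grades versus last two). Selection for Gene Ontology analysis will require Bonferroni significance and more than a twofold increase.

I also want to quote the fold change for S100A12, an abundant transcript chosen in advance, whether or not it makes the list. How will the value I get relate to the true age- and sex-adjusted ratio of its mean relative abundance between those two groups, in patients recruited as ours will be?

Your readout responds to S100A12's share of the sequenced RNA, scaled by TMM against the bulk of other genes. Neutrophils are rich in this transcript, so more neutrophils would raise it even without induction within each cell. That could explain much of an increase, but it is a real part of whole-blood relative abundance, which is what you asked about. Variable globin RNA could dilute the signal, but TMM largely removes that effect. If S100A12 were unchanged against the background, you would see a ratio near one. Even a spurious twofold change would need that background to shift by about half, which is unlikely.

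Pooling the grades could conceal a gradient, and a different dividing line would probably give a different ratio. However, your target is defined by these same two groups and this recruitment mix, so pooling introduces no error relative to it.

Selection could also inflate a fold change if you quoted it only after it passed your thresholds. You will report it regardless, so that bias does not arise, and edgeR's small prior count has a negligible effect on an abundant transcript.

Your value should therefore be an approximately unbiased estimate of the true adjusted ratio on the TMM-normalised scale, about as likely to fall above it as below. With 106 versus 359 patients and an assumed between-patient coefficient of variation near one, a rough 95% interval would span a factor of 1.25 either way. Quote two raised to the reported logFC, with its interval, as the whole-blood ratio for severe or most severe versus asymptomatic or mild disease.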